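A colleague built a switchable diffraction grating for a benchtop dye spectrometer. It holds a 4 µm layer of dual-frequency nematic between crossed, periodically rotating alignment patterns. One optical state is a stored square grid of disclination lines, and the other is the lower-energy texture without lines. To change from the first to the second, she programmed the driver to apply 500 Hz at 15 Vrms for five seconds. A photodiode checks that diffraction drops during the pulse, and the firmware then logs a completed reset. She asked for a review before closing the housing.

The reset needs a frequency sweep before the low-frequency hold. Her pulse stands the bulk director upright, which satisfies the photodiode, but an energy barrier separates the two textures. The network's structure can survive the pulse and partly return at switch-off, and extra voltage is no dependable cure.

She should find the crossover, where the field's aligning effect reverses, at the temperature inside the housing. Driving near it produces strong director fluctuations that break up the lines. If it lies near 1.7 kHz, the driver should sweep from 5 kHz to 1 kHz at a constant 8 Vrms, initially over tens of seconds. The range must still bracket the crossover when the instrument warms and the crossover rises. The driver should then hold at 1 kHz until the cell is mostly vertical and free of lines, and switch off.

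The photodiode check belongs after relaxation at zero field. Because failure rates are not established, she should also inspect repeated resets under a microscope, including without polarizers, and slow the sweep if grid patches remain.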